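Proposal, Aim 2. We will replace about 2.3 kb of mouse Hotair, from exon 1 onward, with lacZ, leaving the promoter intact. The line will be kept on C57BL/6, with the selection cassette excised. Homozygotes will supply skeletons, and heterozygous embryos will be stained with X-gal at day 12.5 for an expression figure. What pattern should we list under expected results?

Review. This aim removes nearly all of a gene and then asks the remainder to show where that gene is active. A promoter is only part of what governs expression. Transcribed sequence can carry regulatory and splicing signals, so a thorough deletion may take away something the reporter needs.

That explanation is untested at Hotair, but the outcome for your design is known. The near-complete replacement transforms a tail vertebra in homozygotes, yet fails to report expression. Blue tail buds and genital tubercles belong to a different allele, a 0.43 kb replacement starting in exon 2. You could therefore get correct targeting, a convincing phenotype and no figure.

Please list little or no specific staining as the expected result, and treat ablation and reporting as separate goals. Keep the large deletion for the skeletons, and obtain the pattern by in situ hybridization or from an exon 2 allele. Before committing to any lacZ figure, stain about five day 12.5 heterozygotes for up to 24 hours, beside wild-type littermates and a proven lacZ line, and compare them with Hotair RNA in stage-matched wild types.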